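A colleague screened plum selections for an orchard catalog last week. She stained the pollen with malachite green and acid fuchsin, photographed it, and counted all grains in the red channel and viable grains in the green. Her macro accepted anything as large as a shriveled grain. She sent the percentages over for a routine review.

Before publishing, look for small stained beads beside viable grains. In some grapevines, these appear only in green and consistently inflate 100 × green / red. Your setting could admit them if plum behaves likewise, which needs checking. If you find them, retain the low red minimum so that aborted grains stay in the denominator, and move the green minimum to just short of the smallest viable grain among your selections. Take those areas from your own plum images, and confirm the revised percentages by counting each selection by eye.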